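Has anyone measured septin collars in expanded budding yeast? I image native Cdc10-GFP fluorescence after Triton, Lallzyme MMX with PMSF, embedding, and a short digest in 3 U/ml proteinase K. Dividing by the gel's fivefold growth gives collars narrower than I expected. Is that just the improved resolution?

Those diameters will be underestimates if the cells expanded less than the gel. Suspect the PMSF. In fission yeast, Lallzyme's protease impurity seems to share the work of homogenization when proteinase K is this scarce. The evidence is limited and may not extend to your species, so prepare cells with and without inhibitor and check for fivefold growth in cell and nuclear width. Give both 3 U/ml of calibrated proteinase K. To keep GFP bright, remove the initial Triton step and put 0.05% fresh glutathione in the gelling solution.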